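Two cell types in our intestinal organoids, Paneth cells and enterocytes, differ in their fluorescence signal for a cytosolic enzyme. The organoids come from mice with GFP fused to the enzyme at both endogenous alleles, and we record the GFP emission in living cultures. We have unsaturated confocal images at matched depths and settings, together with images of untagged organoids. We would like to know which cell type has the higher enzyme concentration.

Begin with how protein becomes signal. A cell's mean intensity is I = b + k × f × C, where b is background, k is the optical gain, C is concentration, and f is the fraction of molecules carrying a working label. The corrected ratio between two cell types is therefore (f1/f2) × (C1/C2).

In immunostaining, f depends on whether an antibody can reach its epitope. Fixation or binding partners could make that differ between cell types, so even a specific antibody might reverse their order. Such rankings need confirmation with an independent antibody.

Here, each enzyme molecule is made with its own GFP, and that GFP is observed directly in living cells. Epitope access never enters the equation. The tag also belongs to the protein itself, unlike a reporter driven by a separate promoter. With the ordinary assumption that GFP matures and fluoresces similarly in both cytosols, f cancels.

Proceed with the usual analysis. Measure mean cytoplasmic intensity, subtract each type's background from the untagged organoids, and calculate C1/C2 = (I1 − b1)/(I2 − b2). Estimate uncertainty across independently derived cultures.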